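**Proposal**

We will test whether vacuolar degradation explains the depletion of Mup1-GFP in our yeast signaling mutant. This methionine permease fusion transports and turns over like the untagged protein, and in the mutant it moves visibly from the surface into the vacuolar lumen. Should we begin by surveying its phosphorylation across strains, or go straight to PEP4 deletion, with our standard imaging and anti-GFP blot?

**Review**

Most readers will worry about the tag, but the fusion behaves like the native permease.

A subtler issue is that one alteration can break two functions. A mutation separating the regulator YAP from its partner TEAD also weakens its association with SRF, exaggerating TEAD's importance. Similarly, pep4Δ can restore soluble proteins that never appear in the vacuole, possibly through altered nutrient signaling.

That misleads when abundance stands in for evidence of delivery. Your protein is membrane cargo seen arriving in the lumen while Pep4 is present, so the conventional reading holds. Go straight to the deletion. Recovery of full-length protein in the vacuole, with loss of free GFP, would justify your claim.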